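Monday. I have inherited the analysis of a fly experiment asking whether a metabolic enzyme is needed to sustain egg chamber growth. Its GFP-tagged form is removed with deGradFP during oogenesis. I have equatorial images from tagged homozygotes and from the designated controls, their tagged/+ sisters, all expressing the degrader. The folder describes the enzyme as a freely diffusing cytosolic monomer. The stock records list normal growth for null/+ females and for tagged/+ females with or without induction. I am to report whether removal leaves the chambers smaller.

My first question is whether those sisters can serve as a baseline, since some of their enzyme is being destroyed too.

I would worry if this were something like cohesin. There, a heterozygote assembles a structure from both kinds of subunit, and induction removes one kind from positions where it may be holding things together. Roughly half the full phenotype can result, however healthy null/+ animals look. I would then call the sisters a partial-loss group and ask for flies in which the target was left untouched.

But this enzyme works as single molecules in solution. Destroying a tagged molecule takes nothing away from an untagged one, and there is no shared assembly to come apart. The sisters simply have less enzyme. Findings on induced heterozygotes differ among labs, so protection ought to be checked in each stock by comparing induced with uninduced tagged/+ animals. Our records already cover that comparison. I will keep the designated controls.

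Here is what I need to do.

1. I will confirm the genotypes and check that both groups were fed, aged and dissected alike.
2. I will verify that GFP disappeared where the driver is active.
3. I will look up the usual toxicity control, the degrader in untagged flies, and request it if it is missing.
4. With filenames masked, I will measure equatorial areas in about 30 ovarioles per genotype. I must match chambers by developmental landmarks, since size is my outcome.
5. I will summarize the measurements by female and compare homozygotes with their sisters using a Mann-Whitney test.
6. I will report the size difference with its uncertainty.

I see no reason to redesign the crosses, so I can start measuring this afternoon.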